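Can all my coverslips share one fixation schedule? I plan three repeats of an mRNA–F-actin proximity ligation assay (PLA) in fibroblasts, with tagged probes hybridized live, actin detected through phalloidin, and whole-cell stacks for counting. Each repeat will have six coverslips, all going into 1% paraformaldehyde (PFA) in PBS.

**Best answer:** Your schedule commits every sample to the fixative customary for RNA, although the signal also needs a protein partner. Preparation that suits only one side can cost contacts while staining looks normal. That happens with vimentin, where PFA yields less PLA signal than methanol and acetone, possibly through crosslinking.

For the choice to be a mistake, though, another fixative must serve the protein's detection better. You are using phalloidin, whose binding methanol disrupts, so choosing for the protein leads to PFA anyway.

Go ahead with one schedule. Allow 15 minutes of recovery in growth medium, 10 minutes in your PFA, and 5 minutes in 0.2% Triton X-100, and keep those times for all three repeats.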